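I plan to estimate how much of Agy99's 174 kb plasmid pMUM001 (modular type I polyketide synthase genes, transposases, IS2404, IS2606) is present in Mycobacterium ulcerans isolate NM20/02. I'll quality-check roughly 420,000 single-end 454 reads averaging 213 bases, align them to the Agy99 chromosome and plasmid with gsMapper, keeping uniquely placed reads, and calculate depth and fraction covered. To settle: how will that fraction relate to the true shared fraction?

Let's start with depth. We have about 90 Mb of reads over a roughly 5.8 Mb genome, giving around 15-fold coverage. At one or more plasmid copies per chromosome, random sampling should leave almost nothing uncovered.

Now we ask which reads survive the uniqueness filter. Roughly 100 kb of this 174 kb plasmid consists of polyketide synthase genes, whose modules repeat nearly identical domains over stretches much longer than 213 bases. A read inside one fits several positions equally well, and we have no mate to anchor it. IS2404 and IS2606 add to the problem, since both also have many chromosomal copies. We recover repeat edges and occasional distinguishing bases, but discard much of the interior. This could affect tens of kilobases, plausibly around half the plasmid, and more sequencing would not fix it.

If we simply keep ambiguous reads, we risk the opposite error: chromosomal insertion sequences or one surviving module could cover regions that are actually absent.

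So, if the isolate carries most of the plasmid, our covered fraction will substantially underestimate the true shared fraction. Even an identical plasmid would look partly deleted. We should simulate matching 454 reads from Agy99, run the same pipeline, and report the isolate's coverage over only the positions recoverable in that control. We can assess the repeats separately by comparing pooled depth for each repeat family with unique plasmid depth. That supports their presence and approximate copy number, but establishing their exact arrangement needs long reads.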